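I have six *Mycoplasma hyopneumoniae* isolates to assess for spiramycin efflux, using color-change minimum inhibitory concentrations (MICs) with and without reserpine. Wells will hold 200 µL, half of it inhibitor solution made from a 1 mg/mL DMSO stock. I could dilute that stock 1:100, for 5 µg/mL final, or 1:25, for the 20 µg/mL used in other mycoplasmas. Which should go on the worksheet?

The stronger mix appeals because it should block pumps more completely. But I'd be soaking the very cells that generate my signal in it for days, on the strength of other species' tolerance. A reagent pushed too far affects the whole cell, and the readout can't distinguish that from the process under study. I remember that extracting heme from yeast with concentrated pyridine overstates how much they have reduced, probably because injured cells leak reductants.

My signal would move the other way, with struggling bacteria making too little acid, but it would flatter the hypothesis just as much. Unchanged wells would read as a lower MIC, and I'd record efflux that might not exist.

It has to be 1:100. Reserpine at 20 µg/mL is known to inhibit *M. hyopneumoniae* growth. At 5, growth holds up and some macrolide MICs still fall by hundreds of times, although that knowledge comes from a single lineage. All six isolates will therefore get a reserpine-only well beside a 0.5% DMSO control. If one lags when its control turns, at around 48 hours, I'll titrate downward and repeat its MICs.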